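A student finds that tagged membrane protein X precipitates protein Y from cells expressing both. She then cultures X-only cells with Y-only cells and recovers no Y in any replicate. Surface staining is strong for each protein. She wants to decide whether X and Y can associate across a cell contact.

**Does her result exclude association across contacts?**

No. X might capture a neighbour's Y only when its own membrane also contains Y. This behaviour is sparsely documented, but her design would consistently miss it.

**Which culture should she add?**

She should mix cells expressing X plus Y-Myc with cells expressing only Y-HA, then precipitate X.

**Which band answers her question?**

The HA band does, because only neighbours supply it. Relative to recovered X, it must exceed the pooled-lysate and empty-neighbour controls, and it should disappear when X is omitted.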